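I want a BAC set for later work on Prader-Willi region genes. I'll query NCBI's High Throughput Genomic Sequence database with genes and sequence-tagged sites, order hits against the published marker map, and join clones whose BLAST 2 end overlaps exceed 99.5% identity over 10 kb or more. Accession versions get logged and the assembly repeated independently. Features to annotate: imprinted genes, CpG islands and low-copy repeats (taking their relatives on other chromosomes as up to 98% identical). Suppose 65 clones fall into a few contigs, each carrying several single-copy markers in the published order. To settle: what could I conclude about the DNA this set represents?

Let's start with size. At roughly 150 to 170 kb each, 65 BACs give us about 10 Mb of inserts. The wider Prader-Willi interval spans roughly 4 to 6 Mb, so we have about twofold coverage at best, and a few contigs separated by gaps is reasonable.

Could sequence matching have recruited clones from other chromosomes? Our first search could, because this region shares repeats with other sites. But across 10 kb, a 98% identical relative gives about 200 differences, while our rule allows fewer than 50. A true overlap between different haplotypes gives roughly 10, plus sequencing errors. A foreign copy would need to be four times less divergent than our closest assumed relative throughout the overlap. Even then, it could hardly supply several single-copy chromosome 15 markers in the right order, so wholesale misassignment is very unlikely.

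We have less margin with repeats within chromosome 15 itself. The HERC2-containing blocks near the common deletion breakpoints can exceed 99% identity, approaching the similarity of alleles, and can be longer than a BAC. An overlap lying wholly within one could join the wrong copies, and repeating the assembly would reproduce that mistake. However, a long-range misjoin would usually disrupt marker order. The remaining doubt is therefore local, mainly affecting repeat-only clones at contig ends, which we can flag during annotation.

We can conclude that the set represents ordered segments of the Prader-Willi region at 15q11-q13, suitable for selecting gene-containing clones and annotating CpG islands and repeats. It is a composite reference that may mix haplotypes, with gaps and provisional placement of those repeat-only ends. It carries the sequences of imprinted genes, although their imprinting status must come from other evidence, since BACs grown in bacteria do not retain parental methylation.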